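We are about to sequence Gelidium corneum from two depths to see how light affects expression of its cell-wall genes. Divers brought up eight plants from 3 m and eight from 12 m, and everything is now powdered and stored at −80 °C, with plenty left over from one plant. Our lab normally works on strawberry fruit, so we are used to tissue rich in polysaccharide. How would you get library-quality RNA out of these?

Gelidium is an agar-producing red, so use guanidine and a silica column. If your fruit protocol is CTAB/LiCl, set it aside: you would probably lose three quarters or more of the RNA a column recovers, and often some integrity too. CTAB mainly helps with phenolic-rich browns, and a specialist polysaccharide kit is unlikely to help either.

1. Add 0.5 mL of 8 M guanidine hydrochloride, 20 mM MES and 20 mM EDTA to 150–200 mg of frozen powder, and immediately vortex for one minute.
2. Centrifuge for five minutes at 15,000 g at room temperature.
3. Combine the supernatant with one volume of absolute ethanol and load the column.
4. Spin for one minute at 8,000 g. Repeat that spin with 400 µL of 3 M sodium acetate, then twice with 500 µL of 70% ethanol.
5. Dry for five minutes at 13,000 g, elute in 20 µL of water, and treat with DNase.

This advice rests on limited material, and season may matter. Try three portions of your surplus first, looking for enough RNA and a 28S/18S ratio of at least 1.0.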